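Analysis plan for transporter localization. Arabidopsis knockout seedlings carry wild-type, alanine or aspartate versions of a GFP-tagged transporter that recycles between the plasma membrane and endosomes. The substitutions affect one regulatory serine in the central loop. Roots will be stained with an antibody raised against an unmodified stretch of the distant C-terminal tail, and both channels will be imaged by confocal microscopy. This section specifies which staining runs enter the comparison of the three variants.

Require antibody staining to follow GFP in all three lines, including untreated wild type, with untransformed knockout roots defining background. A bright membrane can legitimately remain unstained when an antibody detects only a short-lived phosphorylated form located elsewhere. Our antibody binds an unmodified region shared by every variant, so it reports total protein, as GFP does. No trapping treatment is needed. We will measure membrane intensity and colocalization at fixed settings, and repeat any run in which GFP-positive membranes are blank or knockout roots show the same pattern.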